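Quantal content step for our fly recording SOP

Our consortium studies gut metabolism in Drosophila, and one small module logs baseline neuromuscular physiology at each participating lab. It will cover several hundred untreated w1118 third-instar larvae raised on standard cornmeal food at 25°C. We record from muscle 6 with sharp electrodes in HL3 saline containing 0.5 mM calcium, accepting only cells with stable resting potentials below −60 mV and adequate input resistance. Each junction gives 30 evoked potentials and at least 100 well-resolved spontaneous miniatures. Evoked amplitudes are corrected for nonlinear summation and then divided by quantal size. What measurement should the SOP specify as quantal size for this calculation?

A vesicle releases glutamate onto muscle 6, the resulting current charges the membrane, and the electrode records a miniature potential. Its amplitude depends on vesicle filling, receptor density, driving force and the passive properties of that fibre. The evoked response shares these factors, so they largely cancel when both measurements come from the same impalement. A pooled denominator would lose that cancellation.

The next place a quantum could be lost is detection. Events buried in noise would go uncounted, inflating quantal size and lowering quantal content. Here the miniatures are well resolved, and the resting potential and input resistance criteria exclude leaky cells. Small, slow events can spread from electrically coupled neighbours, but ordinary event detection distinguishes them by shape.

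The counted events must also represent those released by stimulation. Muscle 6 receives two glutamatergic inputs with somewhat different quantal sizes, and their shares of spontaneous and evoked release need not match. This makes the result a composite estimate for the junction, which suits a baseline log. Nothing about untreated w1118 larvae on standard food suggests an abnormal population of giant spontaneous events that stimulation would fail to recruit.

Finally, the amplitudes are reduced to one number. Their distribution is usually skewed to the right, which might make the median or mode attractive. However, the corrected evoked response is a sum of quanta, large ones included, and its expectation is their average number multiplied by their arithmetic mean size. A median would therefore overstate release. With a coefficient of variation near 0.5, 100 events determine the mean to about 5%, and miniatures of around a millivolt need no appreciable summation correction themselves.

Specify quantal size as the arithmetic mean peak amplitude of the spontaneous miniatures, at least 100, recorded from the same junction during the same impalement. Divide that junction's mean corrected evoked amplitude by this value. The standard calculation can be used with confidence here.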